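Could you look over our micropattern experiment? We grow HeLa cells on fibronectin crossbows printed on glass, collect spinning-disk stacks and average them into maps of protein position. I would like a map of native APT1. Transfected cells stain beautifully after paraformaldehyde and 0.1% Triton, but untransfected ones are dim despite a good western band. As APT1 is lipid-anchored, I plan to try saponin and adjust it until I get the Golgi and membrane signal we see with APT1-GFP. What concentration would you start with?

Gentler detergent is the customary choice for lipid-anchored proteins, but it is unlikely to expose a masked epitope, which is your probable obstacle. Bright transfected cells do not establish sensitivity at native levels. Tuning toward the GFP picture would also mislead you, since the tag seems to create it. Expect mainly mitochondria.

Fix and quench, then drop the permeabilization step and denature instead. Cover the glass with 5% SDS in 10 mM Tris base and 1 mM EDTA, pH 9.0, for half an hour. Move the plate to 95°C for five minutes without letting anything dry. Once it cools, give it three or more PBS washes, block overnight in 0.5% BSA, and use 30-minute antibody incubations with three washes after each.

This has not worked for everyone, so put parental and knockout cells through both this procedure and your Triton one. Build maps only from signal that the knockout abolishes, because averaged background can look convincing. Make sure that cells remain on their crossbows and that TOM20 and GM130 still outline normal organelles.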